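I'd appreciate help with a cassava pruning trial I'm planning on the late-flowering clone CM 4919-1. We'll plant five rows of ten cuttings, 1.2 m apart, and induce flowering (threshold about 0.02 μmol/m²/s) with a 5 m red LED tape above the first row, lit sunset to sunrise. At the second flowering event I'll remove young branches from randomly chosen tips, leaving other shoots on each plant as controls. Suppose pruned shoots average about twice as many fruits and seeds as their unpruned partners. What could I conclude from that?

You could conclude that removing the young branches roughly doubles fruit and seed production per treated shoot in CM 4919-1 under your night lighting, provided the difference is consistent across plants. Random assignment within each plant makes that a causal comparison. The likely explanation is that the new branches compete with the inflorescence, so removing them reduces flower abortion and lets more fruits develop.

The single strip does light the plot unevenly, but your threshold is extremely low, roughly a hundred-thousandth of full sunlight. The last row is only 4.8 m from the first, and an ordinary LED tape mounted clear of the canopy should supply around that level or more over several metres. Even if the far corners flowered late, you would only lose some pairs. Pruned and control shoots on a plant share essentially the same light, so the gradient would not create a twofold difference.

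Analyse the pruned-minus-control differences with the plant as the replicate, and report the gain per shoot. If seeds and fruits both double, the benefit comes from more fruits, with seeds per fruit about unchanged.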